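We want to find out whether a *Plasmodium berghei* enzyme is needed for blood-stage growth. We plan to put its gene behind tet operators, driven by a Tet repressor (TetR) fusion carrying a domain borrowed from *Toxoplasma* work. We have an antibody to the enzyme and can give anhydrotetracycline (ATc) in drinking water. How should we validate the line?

ATc removes a whole fusion from DNA, and wholesale removal misleads whenever the outcome is attributed to just one component. TetR alone can drive expression in this parasite, so anyone claiming that the domain activates would have to show an excess over a matched TetR-only line.

Your claim is about the enzyme, though. You need enough expression and a working switch, whichever part of the fusion provides them, and ATc repression works in blood stages.

Validate it as an ordinary knockdown. Confirm normal growth without ATc, show by immunoblot that ATc depletes the enzyme, and follow parasitaemia in treated and untreated mice, with ATc-treated wild-type infections alongside as usual. Check any late outgrowth for lost regulation.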